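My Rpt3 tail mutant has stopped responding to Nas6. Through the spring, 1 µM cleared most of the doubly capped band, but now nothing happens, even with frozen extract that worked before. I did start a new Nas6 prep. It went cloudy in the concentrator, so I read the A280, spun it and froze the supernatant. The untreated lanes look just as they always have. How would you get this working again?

You're probably adding much less Nas6 than you think. The cloudiness was precipitating protein, and the A280 counted both that material and its light scattering before you spun it out.

Thaw an aliquot, spin it hard and remeasure, checking that A320 is near zero. Confirm on a Coomassie gel against BSA standards, then titrate about 0.3 to 5 µM, using the corrected concentration, into the extract that worked before. Include old Nas6 if any remains.

If a true 1 µM still does nothing, the remaining protein is probably aggregated or inactive. Recover the monomer by gel filtration or make a fresh prep. Next time, keep it in about 150 mM NaCl and 10% glycerol, mix between short concentrator spins, stop at a lower concentration, and measure after the final clearing spin.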